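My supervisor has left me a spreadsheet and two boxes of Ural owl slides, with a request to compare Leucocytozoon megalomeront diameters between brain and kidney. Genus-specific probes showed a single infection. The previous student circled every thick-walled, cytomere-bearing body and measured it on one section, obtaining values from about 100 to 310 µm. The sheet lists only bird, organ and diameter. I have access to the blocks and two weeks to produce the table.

Before averaging anything, I need to know what each number measures. A vessel distended by ordinary meronts can reach about 300 µm and show both a thick wall and cytomeres. If some circles mark such vessels, an apparent organ difference could simply reflect where meronts pile up.

So most of my time goes to the walls. I will cut consecutive 2 µm sections for H&E, the probe and alpha-smooth muscle actin, checking that normal vessels label. My new columns will cover wall actin, a cellular lining, erythrocytes within an intact wall, and branches. Actin cannot decide alone, because myofibroblasts in a capsule may stain too. I will also search through levels for the central body, the host cell's hugely enlarged nucleus.

Only parasites in one enlarged cell with that nucleus will enter the megalomeront comparison. Those with both actin labeling and vascular anatomy get their own table as intravascular meront clusters, with occlusion noted. The remainder stay undetermined. Support for these distinctions is still slight, so I will verify each call on neighboring sections.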